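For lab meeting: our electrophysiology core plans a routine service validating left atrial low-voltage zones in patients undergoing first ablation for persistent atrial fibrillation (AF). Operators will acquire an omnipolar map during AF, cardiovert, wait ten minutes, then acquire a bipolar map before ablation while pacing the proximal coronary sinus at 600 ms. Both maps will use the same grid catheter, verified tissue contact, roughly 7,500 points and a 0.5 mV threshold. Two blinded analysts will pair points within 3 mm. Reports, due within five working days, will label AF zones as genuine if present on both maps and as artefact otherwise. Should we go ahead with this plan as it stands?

I'll start with what it means for a zone to vanish on the second map. The 0.5 mV cutoff comes from bipolar mapping in sinus or paced rhythm, where an organised wavefront crosses recovered tissue and a small signal can reasonably suggest diseased myocardium. During AF, wavefronts collide, fragment and meet partly refractory tissue, so even healthy muscle gives smaller signals. Omnipolar processing reduces dependence on catheter orientation, but it cannot restore that amplitude.

Could technical error explain most disagreements anyway? The shared catheter, verified contact and dense sampling make that unlikely, and blinding limits reader bias. Cardioversion can shift the geometry, but that should mainly disturb pairing at zone borders. The ten-minute wait also worries me little, since atrial stunning is chiefly mechanical.

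That leaves rhythm and recording method, which change together. A patch reading 0.3 mV in AF and 1 mV during pacing could be measured correctly both times. It might be normal muscle activated chaotically, or diseased muscle that conducts adequately at 600 ms and fails at fibrillatory rates. The report would call both artefact. Agreement is also imperfect evidence, because pacing from one site can give low bipolar voltage where the wavefront runs perpendicular to the electrode pair. More points cannot remove these systematic differences.

With a five-day turnaround, the labels probably won't guide the first ablation, but they could steer a repeat procedure, where an operator would reasonably take artefact to mean that the tissue can be ignored.

I would not launch this as written, because it is very likely to label real, rhythm-dependent low voltage as measurement error. I would run it as a descriptive comparison, reporting zones as low in both rhythms, in AF only or during pacing only, with no verdict on which are genuine. I would also reconstruct omnipolar voltage from the paced grid recordings, so that both rhythms are compared using the same method.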